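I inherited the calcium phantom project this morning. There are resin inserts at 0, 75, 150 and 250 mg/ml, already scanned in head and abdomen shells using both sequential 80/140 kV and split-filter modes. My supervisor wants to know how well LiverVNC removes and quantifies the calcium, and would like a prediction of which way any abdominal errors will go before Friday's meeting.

My instinct says a bigger shell hardens the beam and lowers the ratio, but I can't base a prediction on that. Sequential ratios can go up while split-filter ratios go down. I'll start with four fits of low-energy versus high-energy HU, one per shell and mode, and compare slopes.

The software's size correction follows iodine, which moves further than calcium, so I expect overshoot. My working relation is calculated/true ≈ (R_true − 1)/(R_effective − 1).

If my sequential slope climbs, the denominator should end up too large. I'd then expect leftover calcium and about four-fifths of the real concentration. If my split-filter slope drops, the denominator could approach zero or change sign, pinning inserts at either HU limit. That mechanism is inferred, so I'll process with the correction on and off to check.

For the numbers I actually report, it stays off. Each combination gets its own slope and enhancement calibration, with fat and resin as bases. I'll judge removal against my 0 mg/ml insert, since resin itself sits above zero HU.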